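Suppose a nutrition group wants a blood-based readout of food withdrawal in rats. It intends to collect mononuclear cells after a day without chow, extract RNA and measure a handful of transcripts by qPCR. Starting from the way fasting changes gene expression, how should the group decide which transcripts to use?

A transcript reports fasting only if it changes in the cells sampled, and burning fat doesn't guarantee that. The PPARα targets Cpt1a, Slc25a20 and Plin2 rise in human mononuclear cells. In those of young male C57BL/6 mice fasted for 24 hours, the first two don't clearly rise and Plin2 drops, while the SREBP-1 pathway genes Srebf1, Insig1 and Scd1 fall.

Findings vary between labs, and in rats a false failure is a risk to test. Therefore measure all six in the same rats, fed and fasted, at one clock time. Verify weight loss, raised ketones and stable reference genes, then adopt whichever panel shows its expected group response.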